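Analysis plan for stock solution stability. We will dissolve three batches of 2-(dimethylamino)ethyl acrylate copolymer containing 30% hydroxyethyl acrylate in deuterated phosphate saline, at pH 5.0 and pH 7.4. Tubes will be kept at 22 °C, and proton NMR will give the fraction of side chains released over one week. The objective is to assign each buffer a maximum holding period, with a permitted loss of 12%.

Side-chain loss in this copolymer is only about ten times slower at pH 5 than at pH 7.4, although base catalysis predicts 250 times. Each buffer will therefore be analysed from its own measurements, with no scaling between them.

Because release is rapid initially and slower afterwards, sampling will be densest on the first day, and no whole-week average will be used. For released fraction x, we will fit −ln(1 − x) against time with slopes k1 and k2, joined at a breakpoint t1 near one day. We expect k1 to be about 0.10 per day at pH 7.4.

The loss budget will be B = −ln(0.88) = 0.128. The holding period will be B/k1 unless B exceeds k1·t1, in which case it will be t1 + (B − k1·t1)/k2.

Fresh samples will then undergo each calculated hold, with pH and spectra recorded at both ends. Any pH drift will trigger a repeat in stronger buffer. To allow two points of NMR error, we will approve periods giving under 10% loss and shorten all others.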